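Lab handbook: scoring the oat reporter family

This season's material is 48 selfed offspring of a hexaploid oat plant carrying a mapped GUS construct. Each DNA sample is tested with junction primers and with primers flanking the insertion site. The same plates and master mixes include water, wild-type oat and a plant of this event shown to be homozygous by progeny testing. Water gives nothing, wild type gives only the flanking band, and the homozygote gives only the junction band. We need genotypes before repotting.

Score this family directly from the gel.

1. Read the homozygous control first. In polyploids, flanking primers can amplify a homeolog when both target alleles are interrupted, making homozygotes appear hemizygous. This control has exactly that genotype and gives no flanking product under the same conditions, so the problem is absent. Its junction band shows that its DNA amplifies. No extra sequencing is needed.

2. Note the other controls. Wild type shows that the flanking reaction works, and the empty water lanes show no sign of reagent contamination.

3. Record plants with only the flanking band as lacking this insertion, because only the intact allele was detected.

4. Record plants with both bands as hemizygous, because the flanking band in this assay represents an intact target.

5. Record plants with only the junction band as homozygous, and repot those needed for seed.

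6. Repeat samples with neither band, since every genotype should give at least one product.

7. Include the same controls next time, because a change in primers or cycling conditions can alter specificity.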